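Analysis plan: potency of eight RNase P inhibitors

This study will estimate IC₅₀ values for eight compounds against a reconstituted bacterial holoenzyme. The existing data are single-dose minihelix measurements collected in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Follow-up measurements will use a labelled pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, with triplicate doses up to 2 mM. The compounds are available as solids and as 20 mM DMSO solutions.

The amount of DMSO that RNase P tolerates is set jointly by enzyme, substrate and buffer. It can approach 30% for minihelix cleavage with abundant ions and be only around 2% for a pre-tRNA mimic with fewer. We therefore expect the 10% required by our existing solutions to impair the follow-up.

Because these limits may not generalize, we will first measure initial rates under follow-up conditions at 0, 0.5, 1, 2, 5 and 10% DMSO. Our chosen acceptance criterion is at least 90% of the solvent-free rate.

If 10% qualifies, we will retain DMSO. Otherwise, solids will be dissolved in PEG 200 for use at 10% final, subject to solubility and the same titration. Staying at 2% DMSO would demand 100 mM stocks.

Curves will be fitted to linear-phase rates in the selected solvent. Every plate will report its ratio of vehicle to solvent-free activity, since vehicle normalization alone would mask a weakened reaction.

Agreement with screening potency will not be required. Confirmation will rest on denaturing gels, direct binding, dose-dependent substrate displacement and a counter-test for substrate binding.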